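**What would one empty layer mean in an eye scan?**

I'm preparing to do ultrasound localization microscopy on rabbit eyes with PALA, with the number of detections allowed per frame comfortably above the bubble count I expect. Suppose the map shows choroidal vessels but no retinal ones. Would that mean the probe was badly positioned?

Don't move the probe yet. A per-frame cap can wipe out a layer despite exceeding the expected count, and PALA at 200 does this to rabbit retina.

Run those frames again, removing only the cap, and log the counts. If coherent retinal vessels stand out against the vitreous background, the cap was responsible. That map has too many false detections for measurement, so switch to a full, low-background eye pipeline that resolves the retina, copied without modifications. If no vessels emerge, check your plane, along with filters, sensitivity and perfusion.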